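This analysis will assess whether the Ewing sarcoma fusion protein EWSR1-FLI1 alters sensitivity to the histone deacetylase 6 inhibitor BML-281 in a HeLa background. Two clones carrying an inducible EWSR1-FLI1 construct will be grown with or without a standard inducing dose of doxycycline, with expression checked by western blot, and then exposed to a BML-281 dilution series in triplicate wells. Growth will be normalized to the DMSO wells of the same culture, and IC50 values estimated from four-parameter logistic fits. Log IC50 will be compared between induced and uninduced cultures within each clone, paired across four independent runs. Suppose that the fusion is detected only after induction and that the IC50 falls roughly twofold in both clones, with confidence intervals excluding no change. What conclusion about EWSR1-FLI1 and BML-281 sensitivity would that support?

Your induced cultures differ in both fusion expression and doxycycline exposure, so it is fair to ask whether the antibiotic could cause the shift. Doxycycline can impair mitochondrial translation, and agreement between clones would not exclude that, because both receive it. However, at usual inducing doses of roughly 0.1 to 1 µg/mL, its effect on HeLa growth is generally modest, and normalizing to each culture's own DMSO wells removes a simple proportional growth penalty. It would have to interact with BML-281 strongly enough to halve the IC50. That is possible, but there is no particular reason to expect it here. Parental or empty-vector cells given doxycycline would be an inexpensive confirmation.

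You might also wonder about growth rate, since EWSR1-FLI1 can slow cells that do not normally express it. In a fixed-duration assay, though, fewer divisions usually make a growth inhibitor look less potent. That would tend to mask your shift rather than create it, and your raw DMSO readings will show whether the difference is appreciable.

The result would support the conclusion that inducing EWSR1-FLI1 makes these HeLa cells about twice as sensitive to growth inhibition by BML-281. The within-clone comparison controls for clonal background, and the second clone argues against an integration-site peculiarity. I would state it as modest sensitization to this compound in this background, since it does not by itself establish that HDAC6 is the responsible target or that the same effect size holds in Ewing sarcoma cells.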